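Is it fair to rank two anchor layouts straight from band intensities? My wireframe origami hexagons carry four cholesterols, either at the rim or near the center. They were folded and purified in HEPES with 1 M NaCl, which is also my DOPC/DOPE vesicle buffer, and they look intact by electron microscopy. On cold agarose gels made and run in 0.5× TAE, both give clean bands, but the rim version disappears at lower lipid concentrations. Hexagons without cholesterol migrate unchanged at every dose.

It is fair, and the straightforward reading is that the rim layout binds more readily under your conditions.

The time to distrust such a ranking is when origami brings magnesium from its folding buffer or meets it in the gel tank. Magnesium can attach bare DNA to zwitterionic vesicles, so some band loss has nothing to do with anchors. Your hexagons were folded in sodium from the outset, and neither the vesicles nor the TAE introduces magnesium. Further washing would only cost you material.

Proceed with normal densitometry. For each layout, take the background-corrected free signal at each dose, I, and its own zero-lipid signal, I₀. Plot 1 − I/I₀ and compare the lipid concentrations at which half is bound. Keep origami concentration, incubation time and vesicle batch matched, and replicate before quoting a numerical difference.

Different groups have had varying outcomes with origami in sodium-only buffers, so repeat your imaging and cholesterol-free control for new batches. If you later need these hexagons in a medium containing magnesium, measure the ranking again there.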